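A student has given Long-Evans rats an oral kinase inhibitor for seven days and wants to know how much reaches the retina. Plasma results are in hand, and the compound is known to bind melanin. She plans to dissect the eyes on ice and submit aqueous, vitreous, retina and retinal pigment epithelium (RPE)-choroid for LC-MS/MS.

**Why might her retinal values mislead?** Fresh retina carries pigment with it. If RPE-choroid is 100 times richer in drug, 1% contamination doubles the reading.

**What should she do instead?** She should draw both fluids before enucleating, then fix each eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. The firmed retina lifts away more cleanly.

**Won't the drug escape?** Pigmented eyes seem to lose little, though albino tissues can read half as high. Evidence is limited, so she should compare fixed and fresh fellow eyes, keeping posterior layers together.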